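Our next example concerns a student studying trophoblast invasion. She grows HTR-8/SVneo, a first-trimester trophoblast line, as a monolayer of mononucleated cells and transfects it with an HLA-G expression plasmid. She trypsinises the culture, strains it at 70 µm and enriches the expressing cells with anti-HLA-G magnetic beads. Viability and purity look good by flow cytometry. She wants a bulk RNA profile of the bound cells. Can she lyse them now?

Remember when we would hesitate. Digesting placental villi tears their syncytial covering into multinucleated fragments, which stain weakly for HLA-G and can end up beside the wanted cells after selection. With that material, we would go to the microscope and separate them by size first.

But look at where her cells came from. She began with a mononucleated line in a flask, so there was no villous syncytium to break apart. Her routine checks are sufficient. She should wash the bound cells, lyse them and prepare her library as planned.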